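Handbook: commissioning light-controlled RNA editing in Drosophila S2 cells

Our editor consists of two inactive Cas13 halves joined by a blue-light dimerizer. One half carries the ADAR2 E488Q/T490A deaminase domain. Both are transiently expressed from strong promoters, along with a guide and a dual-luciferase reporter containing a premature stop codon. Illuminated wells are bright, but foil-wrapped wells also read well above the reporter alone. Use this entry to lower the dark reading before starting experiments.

1. Measure normalized signals for reporter alone (R), reporter plus deaminase half without guide (A), and the complete dark system (D). Overexpressed hyperactive deaminase can repair the reporter unguided.
2. Calculate (A−R)/(D−R), the approximate guide-independent share. Expect it to dominate, but check, because the evidence comes from one reporter.
3. If it is large, compare wild-type and hyperactive deaminases at matched expression, because E488Q/T490A raises both induced editing and leak.
4. Choose the best light/dark ratio with sufficient editing before shortening guides, since guides usually add little background.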